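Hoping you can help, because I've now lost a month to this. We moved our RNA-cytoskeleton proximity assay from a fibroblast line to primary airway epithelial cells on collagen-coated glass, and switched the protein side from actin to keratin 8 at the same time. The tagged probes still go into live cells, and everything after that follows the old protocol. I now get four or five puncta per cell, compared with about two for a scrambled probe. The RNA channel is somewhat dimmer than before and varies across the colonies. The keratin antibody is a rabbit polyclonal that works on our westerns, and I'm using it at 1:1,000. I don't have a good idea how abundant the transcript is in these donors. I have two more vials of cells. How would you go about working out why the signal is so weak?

I'd suspect the keratin staining first. Working on westerns doesn't mean an antibody recognizes fixed filaments, 1:1,000 may be too dilute, and a fixation chosen for actin can mask keratin epitopes. Also, basal airway cells, which dominate cultures on glass, express mainly keratin 5 and may have little keratin 8.

Before thawing anything, do ordinary immunofluorescence on spare coverslips or an epithelial line such as A549. Compare your fixation with methanol for 10 minutes then acetone for 2, both at −20°C, at 1:100, 1:300 and 1:1,000. You want crisp filaments. Otherwise, switch to an antibody validated for imaging, from a different species than your tag antibody. Even if both fixations stain well, compare them by PLA in that line, with poly(A) and scrambled probes, checking RNA retention. PFA can lower RNA/vimentin PLA signal without dimming the staining, though keratin may not behave the same way.

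Uneven delivery is next, given the dim, patchy RNA channel. In your existing images, check whether brighter cells or colony edges have more puncta. If so, use smaller colonies and titrate the delivery reagent. Low transcript abundance comes third, and could make four or five puncta the true answer.

Then thaw one vial into small wells, saving some cells for qPCR against your fibroblasts and some to refreeze. Stain for keratins 8 and 5, and run your probe, scrambled and a poly(A) probe against both keratin and actin. Use the better PLA fixation for keratin and your old one for actin. If poly(A) works only with actin, keratin detection is suspect. If both fail, fix delivery. If both work, the transcript is scarce or rarely near keratin, and single-molecule FISH will tell you which.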